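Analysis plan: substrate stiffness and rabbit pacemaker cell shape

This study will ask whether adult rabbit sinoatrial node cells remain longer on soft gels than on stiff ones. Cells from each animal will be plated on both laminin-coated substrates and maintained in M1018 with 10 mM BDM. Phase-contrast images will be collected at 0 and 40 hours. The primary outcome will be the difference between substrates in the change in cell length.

All cells in wide fields at random coordinates will be analysed, since measuring only well-formed spindles could conceal widespread rounding. We will report midline length, cells per field as a check on detachment, and spindle percentage, defined as 100 × elongated cells / total cells, including round ones.

The medium will be assessed before stiffness is tested. Adult mouse sinoatrial cells can lose length and shape during culture in BDM, while (S)-nitro-blebbistatin preserves both. Reports conflict between labs, and that advantage is not established in rabbit cells. Three isolations will therefore each be divided on a single substrate among no drug, 10 mM BDM and, as the first alternative to try, 20 µM (S)-nitro-blebbistatin. They will be scored at both time points.

We will select (S)-nitro-blebbistatin if it gives the best preservation. Good preservation in BDM that is no worse will lead us to retain BDM and confirm function after washout. General decline will trigger a review of isolation, medium and doses. Both gels will then receive the selected drug, and length changes will be compared within each rabbit.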